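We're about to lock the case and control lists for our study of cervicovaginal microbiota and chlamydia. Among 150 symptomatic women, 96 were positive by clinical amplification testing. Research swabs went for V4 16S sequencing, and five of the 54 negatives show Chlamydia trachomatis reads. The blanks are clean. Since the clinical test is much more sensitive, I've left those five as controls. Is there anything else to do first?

Retest those five, because most are probably infected. Even a sensitive assay misses organisms its swab never collected. At your prevalence, 95% clinical sensitivity leaves about 8% of negatives infected, or roughly four women.

Run replicate chlamydia-specific qPCR on separately extracted cervical specimens. The evidence for expecting confirmation is modest, so include blanks and women negative by both methods, and distrust the result if they amplify similarly. Reclassify confirmed women as cases, keeping the original labels for a sensitivity analysis. Your 96 positives remain cases with or without reads.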